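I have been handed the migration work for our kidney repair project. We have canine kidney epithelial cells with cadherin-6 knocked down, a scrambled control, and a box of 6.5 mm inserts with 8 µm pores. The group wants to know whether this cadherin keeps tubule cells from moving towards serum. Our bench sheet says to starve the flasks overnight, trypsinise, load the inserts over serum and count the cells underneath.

What would hold my controls back? Their junctions, presumably, and trypsin will have just pulled those apart. If serum is already waiting below, controls could cross singly, as fast as the knockdown, and I would wrongly dismiss the cadherin.

So I will move the starvation onto the membrane. I'll wash off serum and load 40,000 cells per insert, enough for neighbours to touch, in 150 µL of medium without serum, insulin or IGF1. Another 600 µL of that medium goes underneath. After 12 hours I'll gently lift each insert into a well containing 10% serum, leaving the top serum-free, and fix a spare to count early crossers. I'll fix the rest 10–24 hours later, or at about six if they prove fast, and divide knockdown by control within each run.

Support for this comes from NECTIN1 in melanoma, and kidney cells may respond differently to starvation. My first job is therefore a pilot of density and settling time. Until I see live controls with cadherin at their borders, I can't believe a negative result.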